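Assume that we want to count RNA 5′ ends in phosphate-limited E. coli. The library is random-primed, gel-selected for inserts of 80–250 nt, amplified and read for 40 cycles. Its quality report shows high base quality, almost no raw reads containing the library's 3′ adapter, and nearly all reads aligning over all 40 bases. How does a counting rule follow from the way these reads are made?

Each library molecule holds an insert of length L followed by adapter. Sequencing begins at the base corresponding to the RNA's 5′ end and continues for R bases. The read therefore contains min(L, R) bases of insert, and any remaining bases come from beyond it, starting with adapter.

When L is less than R, a whole-read genome match generally fails. If that is frequent, as it can be even after gel selection, loci with mostly short inserts are undercounted and their reads need recovering.

Here R is 40, adapter is almost absent from the raw reads, and nearly every read aligns in full. Thus L is at least 40 for practically all sequenced molecules, and min(L, R) is simply 40. Ordinary full-length alignment is the right method.

An alignment covering coordinates a through a + 39 has its 5′ end at a on the plus strand, or at a + 39 on the minus strand. Add one at that position for a unique read, or 1/n at each of n locations, and use the resulting counts as the 5′-end map.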